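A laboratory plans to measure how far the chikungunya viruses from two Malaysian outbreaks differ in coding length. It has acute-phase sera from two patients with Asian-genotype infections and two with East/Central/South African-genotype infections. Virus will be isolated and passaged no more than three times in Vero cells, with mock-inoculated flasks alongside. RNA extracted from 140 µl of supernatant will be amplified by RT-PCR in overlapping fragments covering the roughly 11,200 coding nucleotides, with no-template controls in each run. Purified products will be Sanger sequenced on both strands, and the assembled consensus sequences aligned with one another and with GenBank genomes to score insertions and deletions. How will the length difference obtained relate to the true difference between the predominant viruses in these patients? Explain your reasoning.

Sanger sequencing of uncloned RT-PCR products reads the majority sequence in a viral population. Occasional polymerase errors and rare variants disappear into that consensus, while overlapping reads from both strands define insertions and deletions to the nucleotide.

Could a deletion acquired in Vero cells be mistaken for one present in the patient? It would have to arise, keep the reading frame and displace the original virus within three passages. That requires a large growth advantage, and chikungunya virus from acute serum already grows readily in these cells. Early adaptation, when it occurs, usually involves point substitutions, which leave length unchanged. To mimic a consistent difference between outbreaks, the same deletion would also have to take over independently in both isolates from one of them.

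The measured difference should therefore equal the true difference in coding length between the patients' predominant viruses. Any difference should be a multiple of three nucleotides, and the alignment with GenBank genomes will show where it lies and whether other members of the genotype share it.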